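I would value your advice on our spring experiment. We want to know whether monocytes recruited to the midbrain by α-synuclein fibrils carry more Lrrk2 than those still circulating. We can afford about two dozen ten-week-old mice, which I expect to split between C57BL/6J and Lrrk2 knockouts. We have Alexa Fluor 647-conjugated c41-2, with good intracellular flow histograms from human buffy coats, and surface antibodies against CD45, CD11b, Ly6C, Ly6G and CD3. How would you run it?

Mouse macrophages contain only about one-fifth of the LRRK2 found in human macrophages, at least in culture. Your C57BL/6J cells could therefore be indistinguishable from knockouts despite those good histograms, and replacing the antibody would probably not rescue them.

1. Change the order, which matters more than anything below. Your experimental animals should be JAX 012466 BAC transgenics. They overexpress unmutated mouse Lrrk2 from its own promoter, lifting macrophages to near human levels and making myeloid staining resolvable. Keep knockouts for every staining day, and add a few nontransgenic littermates.

2. Start with splenocytes. After surface staining, fixation and permeabilization, try a dilution series of c41-2. Pick whichever best distinguishes transgenics from knockouts in the live CD45-positive, CD11b-positive gate. If transgenics shift and littermates do not, endogenous protein is beneath your detection limit. If neither shifts, fix the staining before operating.

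3. Inject 10 µg fibrils bilaterally into the midbrain, including in knockouts, and give controls saline. Expect few monocytes without inflammation. At 72 hours, draw blood and perfuse. Incubate the midbrain for 35 minutes at 37°C in 1 mg/mL collagenase IV with 20 µg/mL DNase I.

4. Gate out neutrophils with Ly6G, then divide CD11b-positive events into CD45-low microglia and CD45-high infiltrates. Analyze both Ly6C-positive and Ly6C-negative infiltrates, or you may discard your brightest cells.

5. Subtract from each transgenic median the knockout median for that same population and tissue, prepared side by side.

6. Confirm that both monocyte-enriched subsets stain while microglia and T cells show little or nothing. Then answer your question by pairing each mouse's corrected brain and blood values.

The evidence behind this plan is thin, so let your spleen pilot decide whether to proceed. Any amplified stain for endogenous protein must likewise prove itself against knockouts. State in your write-up that these mice overexpress Lrrk2, which could influence their monocytes, and that negative staining does not establish absence. Should you need native levels, immunoblot sorted cells.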